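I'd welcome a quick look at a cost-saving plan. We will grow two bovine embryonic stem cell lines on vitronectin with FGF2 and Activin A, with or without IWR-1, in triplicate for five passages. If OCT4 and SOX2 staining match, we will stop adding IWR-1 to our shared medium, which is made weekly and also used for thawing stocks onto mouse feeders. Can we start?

Your trial takes place in cleaner surroundings than some of the cultures it will govern. A dependence can stay hidden until the system is put under load. Liver cancer cells fed glucose, for instance, can tolerate liver-damaging oligonucleotides, probably because they need their mitochondria less, and become more vulnerable when galactose forces them to respire.

Your load is WNT signalling, which IWR-1 inhibits and feeders probably provide. The trial could look reassuring, and your thawed stocks then lose their stem cell markers.

Bovine cells can hold OCT4 and SOX2 for at least four passages without IWR-1 in your feeder-free medium, yet need it on feeders or when WNT is activated. Not every laboratory finds this, so test it before changing anything. Run both arms with and without the WNT activator CHIR99021 at 3 µM, using 2.5 µM IWR-1, and add withdrawal on feeders. On vitronectin, only CHIR99021 alone should abolish the markers. Even if that holds, keep IWR-1 in the medium used on feeders.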